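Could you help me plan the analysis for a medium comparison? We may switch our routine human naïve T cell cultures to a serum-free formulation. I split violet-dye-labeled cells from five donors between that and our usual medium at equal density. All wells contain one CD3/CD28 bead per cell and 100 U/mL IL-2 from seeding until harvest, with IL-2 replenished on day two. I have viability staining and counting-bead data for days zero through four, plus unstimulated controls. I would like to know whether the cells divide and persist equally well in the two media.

A standard cohort analysis of your existing files will answer this. Your cells have beads and IL-2 right up to harvest, so they never go through cytokine withdrawal.

Special culture conditions are needed when someone removes the stimulus and blocks IL-2 to find out how many divisions were already programmed. Naïve cells then die before the plateau can be measured well, and about 30 U/mL IL-2 is included with anti-IL-2 and CD25 blockade to keep them alive without prolonging division. You are asking about growth with continued support, and those blockers would suppress part of the response you want to compare.

I would proceed in this order.

1. Gate single, live T cells, taking care to exclude both kinds of beads. Set generation zero from the unstimulated control in the matching medium, since dye intensity can differ between formulations.
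2. Fit the peaks and use the counting beads to obtain N_i, the live cells per well in generation i. If the last peaks merge with background, use earlier harvests for the generation analysis.
3. Work out C_i = N_i/2^i, which expresses each generation in terms of starting cells.
4. Plot Σ(i × C_i)/ΣC_i by day to compare the progress of division. It may still be climbing on day four, which is normal under sustained stimulation.
5. Plot ΣC_i as a fraction of the day-zero count to compare persistence. This reveals losses that a growing total cell count can hide.
6. Plot the uncorrected total, ΣN_i, as well, because yield matters for routine culture.
7. Calculate the difference between media within each donor, and report the average difference with a confidence interval. Decide beforehand how large a shortfall you would accept.

If the intervals exclude an unacceptable loss in division, persistence, and yield, the data support switching for cultures of this length. If they are too wide to tell, add donors using the same design.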